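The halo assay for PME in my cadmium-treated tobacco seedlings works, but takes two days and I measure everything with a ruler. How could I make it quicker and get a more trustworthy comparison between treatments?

I'd keep the halo assay, but shorten the incubation, scan the plates and put a standard curve on each. Pour thin, level gels of 1% agarose with 0.1% highly methylesterified pectin at pH 6.5 to 7, and load equal volumes containing equal protein. Try 6 hours at 30°C against your usual time, going overnight if the halos are faint. Stain with 0.05% ruthenium red for 30 to 45 minutes and rinse.

Scan with a scale and measure areas in ImageJ using one threshold rule. Halo size follows roughly the logarithm of activity, so convert it using five twofold dilutions of commercial PME or a concentrated pooled extract. Use at least four independent seedling pools per treatment, in duplicate wells, with all treatments on every plate and a boiled control.

Extract with 1 M NaCl to release wall-bound enzyme, and match salt across samples and standards because it affects activity. Cadmium can change protein content, so check that your conclusion also holds per fresh weight.

Cadmium might also affect existing PME directly, as salt can. Extraction replaces the wall's ions and could hide that, so run control extract, active and boiled, on gels with and without cadmium (buffer with MOPS, since citrate and phosphate bind it). Check de-esterification in the seedlings themselves with a 2F4 antibody dot blot.

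For many samples, an alcohol oxidase assay of released methanol, detected with Purpald, gives plate-reader results in a couple of hours. It needs methanol standards and both extract-only and pectin-only blanks, but resolves small differences better.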